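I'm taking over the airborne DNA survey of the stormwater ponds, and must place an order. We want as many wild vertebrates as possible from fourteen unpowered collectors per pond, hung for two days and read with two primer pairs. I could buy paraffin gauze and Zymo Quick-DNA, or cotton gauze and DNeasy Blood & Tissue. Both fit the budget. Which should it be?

Pollen trappers would favour the greasy surface. Yet I'm choosing something that must both hold material and surrender it to an enzyme assay. Those demands can conflict, since whatever does the holding comes along for the processing. What counts is how much survives the entire route.

Here the passenger would be paraffin, which probably impairs extraction or amplification, although nobody has pinned that down. Even with Zymo, its best partner, I should expect roughly half the taxa that the other option offers. The ponds would seem poorer than they are, while ordinary detections of pets and livestock kept me content.

I'll order the dry cotton and DNeasy. I can't credit the fibre alone, because the evidence is narrow and area and mounting may be involved, so I'll copy the whole arrangement. That means sterile 7.5 cm squares on decontaminated steel rings, open to falling and windblown dust, each lysed whole for an hour without beads.

I'll also mark the order "no substitutions". Cotton with Zymo does little better than paraffin, and the adhesive plate seals in our cupboard would give off-target bands whichever kit arrived.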